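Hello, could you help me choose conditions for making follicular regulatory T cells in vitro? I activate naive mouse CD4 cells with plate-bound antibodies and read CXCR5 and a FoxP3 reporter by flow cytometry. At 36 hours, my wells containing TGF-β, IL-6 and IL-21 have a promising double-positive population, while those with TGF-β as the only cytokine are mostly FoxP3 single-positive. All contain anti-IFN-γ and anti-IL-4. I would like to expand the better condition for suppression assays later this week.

Choosing now would pick the wrong condition. Double-positives in IL-6 and IL-21 are transient, and almost no FoxP3 will remain by day 3.5. Your TGF-β wells are on schedule, since FoxP3 comes first and CXCR5 follows without further help.

Here is my plan:

1. Repeat the simpler condition across more flat-bottom 96-plate wells, each coated with 2 µg/mL anti-CD3 and 2 µg/mL anti-CD28 and holding 4×10⁴ cells in 200 µL complete RPMI.
2. Include TGF-β from the outset, initially at 5 ng/mL, with both blocking antibodies at 10 µg/mL each.
3. Do nothing about IL-2. Topping it up lowers CXCR5, and blocking it lowers FoxP3.
4. Sort on day 3.5 with no intervening transfer, looking for about two-fifths or more double-positive.
5. Stain for FoxP3 protein, which can disappear before the reporter does, then test inhibition of Tfh-driven IgG1 switching.

The yield has only a single laboratory behind it, so check it by reading your current plate again on day 3.5.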